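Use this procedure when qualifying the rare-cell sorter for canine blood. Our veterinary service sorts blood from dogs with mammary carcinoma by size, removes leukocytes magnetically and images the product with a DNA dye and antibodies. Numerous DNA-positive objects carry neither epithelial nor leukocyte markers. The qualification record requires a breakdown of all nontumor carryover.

Include fluorescent concanavalin A and count bare nuclei as their own class. They can sort with cells and escape both beads and surface antibodies, so a lineage-only panel may leave about half the background unnamed.

1. Titrate the lectin on intact canine cells and isolated nuclei, because cell surfaces also bind it. Stain before permeabilizing, which exposes internal membranes.
2. Add DNA dye and dog-validated tumor, leukocyte, erythroid and CD41 reagents, since human reagents may not cross-react.
3. Exclude tumor-marker-positive objects. Call lectin-positive, lineage-negative objects bare nuclei, and verify in brightfield that they lack cytoplasm.
4. Assign lectin-negative cells with a single lineage marker to that lineage. Megakaryocytes require continuous CD41 and matching morphology, because attached platelets produce dots.
5. Leave other patterns unclassified, as they may include tumor cells.
6. Record each class per milliliter of blood and as a fraction of background, so runs are comparable.
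7. Process healthy dog blood identically. Expectations rest on sparse human evidence and may not transfer.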